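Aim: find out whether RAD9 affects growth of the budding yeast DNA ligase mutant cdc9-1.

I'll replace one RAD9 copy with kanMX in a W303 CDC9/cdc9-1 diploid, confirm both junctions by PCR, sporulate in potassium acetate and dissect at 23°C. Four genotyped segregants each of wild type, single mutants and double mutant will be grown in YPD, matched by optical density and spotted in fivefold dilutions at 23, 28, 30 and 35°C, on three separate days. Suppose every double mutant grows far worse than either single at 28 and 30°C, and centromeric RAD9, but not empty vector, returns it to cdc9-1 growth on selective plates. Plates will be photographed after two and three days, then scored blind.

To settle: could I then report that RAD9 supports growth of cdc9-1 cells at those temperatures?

The direction of this result is worth considering first, because losing a checkpoint can sometimes make a damaged strain appear to grow better by releasing its arrest. Here, however, partial ligase activity leaves nicks in newly replicated DNA, and a RAD9-dependent delay plausibly gives cells time to seal them. Poorer growth without RAD9 at intermediate temperatures is therefore biologically coherent, and spots photographed after two and three days measure sustained growth rather than a few extra divisions.

A background mutation could mimic the interaction. Some W303 stocks carry rad5-535, and transformation can introduce other changes. Yet four concordant segregants make an unlinked modifier unlikely, and rescue by RAD9, but not empty vector, argues strongly against a linked mutation or an effect of kanMX on a neighbouring gene. Making the deletion in a diploid and dissecting at 23°C also limits selection for suppressors.

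The double mutant might simply combine two independent growth defects. Your single mutants address that, since rad9 deletion alone normally grows much like wild type, and you would see any departure on the same plates. Matching by optical density is imperfect because ligase mutants can enlarge or die, but the 23°C plates would reveal a large difference in viable inoculum. Selective medium could shift the temperature threshold, although the empty vector comparison on that medium controls for this. Failure of both cdc9-1 strains at 35°C would be expected and would not weaken the comparison.

The remaining issue is the scope of the claim. Spotting cannot separate slower division from death, or show which function of Rad9 is responsible, but your wording asserts neither.

Given those results, you could report that RAD9 supports growth of cdc9-1 cells at 28 and 30°C in this background. I am confident that the risk of a misleading conclusion is low, and I would go ahead as planned.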